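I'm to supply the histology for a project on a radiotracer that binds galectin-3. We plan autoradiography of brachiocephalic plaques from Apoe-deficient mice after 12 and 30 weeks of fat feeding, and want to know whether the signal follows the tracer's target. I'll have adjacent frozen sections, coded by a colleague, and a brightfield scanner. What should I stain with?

The obvious worry is that I'll score what the autoradiographs lead me to expect, but the coding prevents that.

Mac-2 is our usual plaque stain, and I hesitate over using one marker across two stages. A selective detector misleads when it stands in for a population, some of whose members lack what it recognises. That happens with plaque macrophages: more of them lack Mac-2 as lesions advance, so the total reads increasingly low.

But I'm not estimating that total. I need to locate galectin-3, and Mac-2 is galectin-3. A macrophage without it has none of the tracer's target and ought to stay blank.

I'll run the ordinary Mac-2 stain with its usual controls, and compare Mac-2-positive area with tracer signal in each plaque.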